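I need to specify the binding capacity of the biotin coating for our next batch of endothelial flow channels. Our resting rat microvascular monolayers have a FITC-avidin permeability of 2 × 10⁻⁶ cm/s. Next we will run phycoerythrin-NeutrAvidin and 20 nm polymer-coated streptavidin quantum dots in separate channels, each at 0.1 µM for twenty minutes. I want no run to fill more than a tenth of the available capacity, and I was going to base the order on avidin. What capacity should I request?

Base the order on the dots, because they may deliver about four times as much as avidin. Avidin would set the upper limit if everything passed through junctions, where smaller tracers move faster. Coated streptavidin dots appear to cross through cell bodies, so their size does not place them below the proteins.

1. Assign provisional permeabilities by route. Keep 2 × 10⁻⁶ cm/s for avidin, use about a third of that for the larger protein, and allow roughly 8 × 10⁻⁶ cm/s for the dots.

2. Calculate delivery per area as P × C × t. With C = 10⁻¹⁰ mol/cm³ and t = 1,200 s, expect about 0.24 pmol/cm² of avidin, 0.08 pmol/cm² of the large protein and 1 pmol/cm² of dots.

3. Multiply the largest load by ten. You need about 10 pmol/cm² of usable dot capacity. A coating specified from avidin could end up about 40% full.

4. Test capacity and fluorescence linearity with the dots themselves in cell-free channels. Bulky particles cannot reach every biotin, and a flat surface cannot hold that many 20 nm dots. If your coating falls short, reduce concentration or duration in proportion.

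5. Run a pilot with cells in 1% albumin. Record the luminal intensity I₀, then flush briefly and image the captured signal I every two minutes. Calculate P = (dI/dt)(V/A)/I₀, where V/A = ab/[2(a+b)] for width a and height b. Both intensities must represent amounts in the same segment.

6. Overlay the deposits on cell borders and nuclei. Diffuse signal that spares nuclei suggests passage through cells, but dots held in the cytoplasm look similar and use no biotin. Confirm capture with a biotin-free channel or by removing the cells.

The fourfold allowance rests on one cell type and dot formulation, without fluid flow across the wall. Repeat step 2 with your pilot value before ordering.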